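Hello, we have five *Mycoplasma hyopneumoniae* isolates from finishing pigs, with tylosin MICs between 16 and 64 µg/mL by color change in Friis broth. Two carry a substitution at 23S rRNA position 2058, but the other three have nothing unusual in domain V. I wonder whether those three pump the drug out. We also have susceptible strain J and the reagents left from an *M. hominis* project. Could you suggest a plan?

Compare tylosin MICs with and without reserpine, starting at 5 µg/mL. Your *M. hominis* protocol may specify 20 µg/mL, but that inhibits *M. hyopneumoniae* itself. Slower acid production could then pass for restored susceptibility.

1. Check tolerance, since support for the lower dose comes from a single laboratory lineage. Incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine, with equal DMSO and no tylosin.
2. When the control turns, at around 48 hours, keep the highest dose that has turned with it. If even 5 µg/mL lags, go lower.
3. Confirm that dose in J and representative resistant isolates by plating on drug-free agar daily for four days. Treated and untreated counts should track together.
4. Run paired MICs, giving every isolate reserpine-only and DMSO-only wells.
5. Divide the MIC without reserpine by the MIC with it. A repeatable ratio of four or more suggests efflux.

Even at 5 µg/mL, your three unexplained isolates could drop as much as several hundredfold. The two mutants may move only two- to fourfold, or not at all. An unchanged MIC does not exclude efflux, because pump inhibition may be incomplete.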